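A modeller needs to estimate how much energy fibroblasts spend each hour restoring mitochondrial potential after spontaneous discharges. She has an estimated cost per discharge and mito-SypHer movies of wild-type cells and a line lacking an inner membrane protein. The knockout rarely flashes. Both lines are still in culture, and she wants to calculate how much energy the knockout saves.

Count discharges in TMRM, recorded simultaneously with SypHer. If depolarizations occur at rate D and a fraction c produce a matrix alkalinization, the flash rate is F = D × c. A small F therefore fits either fewer discharges or a failed pH response, which could suggest savings that do not exist.

For N TMRM drops in T minutes, with M starting alongside a flash, report D = N/T and c = M/N per cell. Hourly cost is 60 × D × cost per discharge. Evidence on c differs between laboratories, so measure it in both lines.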